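Antibody panels are meant to tell immunologists which cells have entered a tissue. In inflamed mouse skin, though, several standard markers of macrophages, the immune system's scavengers, also appear on cells that probably have a different origin. The markers agree with each other, and macrophages get credit for work done by their neighbours.

A census of the mouse abdominal cavity can go similarly astray. There the supposed macrophage badge, a protein called CD115, is also worn by what appear to be dendritic cells. Separating the mixture takes a stain for another protein inside the cells. In both places, a label has more owners than its users assume.

Now consider a seed company's quality test.

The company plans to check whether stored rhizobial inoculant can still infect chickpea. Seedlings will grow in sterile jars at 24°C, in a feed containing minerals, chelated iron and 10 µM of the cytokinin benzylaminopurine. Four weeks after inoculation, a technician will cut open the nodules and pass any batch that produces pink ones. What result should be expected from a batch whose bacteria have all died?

Once again a familiar label is deciding identity in unfamiliar surroundings, where something else may bear it. Pink tissue is the badge, infected nodules are its presumed owners, and the other wearers are pseudonodules, growths that the hormone induces unaided. A dead batch could well pass, with its bacteria credited for the feed's effect.

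Chickpea pseudonodules can turn pink by three to four weeks with no rhizobia inside, through a pigment that remains unidentified. Checking for veins around the edge won't help, because both structures can have them. The technician should section even the pinkest specimens and stain with 0.05% toluidine blue at pH 4.4, using uninoculated hormone-fed plants and hormone-free plants given fresh inoculant as references. A batch should pass only when its nodules contain large central cells with dark purple contents.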